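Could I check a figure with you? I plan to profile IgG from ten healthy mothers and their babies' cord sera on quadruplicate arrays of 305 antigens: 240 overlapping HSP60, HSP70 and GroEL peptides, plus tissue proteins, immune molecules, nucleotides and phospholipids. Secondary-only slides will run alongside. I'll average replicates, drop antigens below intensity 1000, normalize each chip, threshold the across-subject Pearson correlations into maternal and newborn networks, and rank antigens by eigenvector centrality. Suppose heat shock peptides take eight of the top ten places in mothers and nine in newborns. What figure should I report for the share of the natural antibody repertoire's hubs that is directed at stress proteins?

Each spot reports IgG binding to an antigen chosen for printing, and centrality reports how strongly that binding covaries with other well-connected spots. The first question is therefore what would appear if stress proteins had no special status. Their peptides make up 240 of 305 antigens, or 79%, so a random top ten would contain about eight. Assuming filtering preserves that proportion, eight or more would occur roughly two-thirds of the time, and nine or more roughly a third.

Overlap strengthens this bias. Neighbouring peptides, and homologous stretches of HSP60 and GroEL, can bind the same antibodies. One specificity then becomes a cluster of correlated nodes, exactly what eigenvector centrality rewards. Agreement in newborns adds little independent support, because cord IgG is almost entirely maternal.

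No figure for the repertoire's share of hubs can be reported from this design. The supportable statement is that heat shock peptides took 8/10 and 9/10 top positions on an array that was 79% heat shock peptides, showing no evident enrichment. Their proportion after intensity filtering should accompany it. Testing hub status would require collapsing peptides to proteins or independent epitopes and using a much broader, balanced panel.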